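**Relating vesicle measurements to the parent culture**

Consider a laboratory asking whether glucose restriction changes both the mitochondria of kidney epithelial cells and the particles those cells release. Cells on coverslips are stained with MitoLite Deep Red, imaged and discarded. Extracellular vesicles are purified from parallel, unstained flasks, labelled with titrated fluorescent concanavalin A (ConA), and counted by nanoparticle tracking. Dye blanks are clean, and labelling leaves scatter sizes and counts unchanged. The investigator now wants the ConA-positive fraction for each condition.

The usual calculation divides fluorescent concentration by scatter concentration, and its weakness is that suppressed labelling looks like absence. This matters when vesicles receive MitoLite and ConA together, because MitoLite counts can collapse unless that dye is given a head start.

In this example, however, MitoLite stays on the coverslips, and the vesicles encounter only ConA. The ordinary calculation therefore stands, with no staggered incubation or extra comparison. The investigator should calculate the ratio for each preparation, compare conditions across independent cultures, and report it as the fraction of particles binding ConA.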